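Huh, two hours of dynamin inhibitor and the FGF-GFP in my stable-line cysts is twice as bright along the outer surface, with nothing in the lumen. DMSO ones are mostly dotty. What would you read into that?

I'd read that as FGF accumulating basolaterally when it can't be taken up, assuming your cysts have the usual lumen-facing apical surface. The DMSO dots would be endosomes, and blocking uptake leaves the ligand outside, probably on heparan sulphate. It needn't be secreted there: in a stable line, the rim may include redistributed older protein.

The empty lumen doesn't exclude apical secretion, because free GFP there could be too dilute to see. Nor is twofold a secretion rate, since GFP also dims in acidic endosomes.

I'd next stain live, intact cysts with an anti-GFP nanobody in the cold to confirm that the rim is extracellular, and check the dots for EEA1 in fixed controls. Dynasore and its relatives have off-target effects and are weakened by serum, so confirm the block with transferrin and repeat with inducible dynamin K44A before building on it. To see whether new FGF goes there too, switch on an inducible version as the block begins and image whole cysts.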